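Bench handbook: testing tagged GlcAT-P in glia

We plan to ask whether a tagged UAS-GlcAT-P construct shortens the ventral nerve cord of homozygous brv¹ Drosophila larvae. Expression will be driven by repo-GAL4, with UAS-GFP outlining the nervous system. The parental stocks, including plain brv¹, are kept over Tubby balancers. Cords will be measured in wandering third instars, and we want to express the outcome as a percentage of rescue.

1. Breed brv¹ homozygotes with one repo-GAL4 copy and UAS-GFP, both without the construct (D) and with it (R). Use exactly the same driver chromosome. One repo-GAL4 chromosome can lengthen the already long brv¹ cord by nearly half, so considerable shortening could vanish in a comparison with plain brv¹.

2. Reject Tubby larvae, because Tb¹ reduces cord elongation in this mutant and could mimic rescue.

3. Raise wild type (W) to set normal length. Include mutants carrying the construct alone to catch expression that occurs without GAL4.

4. Stage and image all groups alike, so that age and handling do not contribute to the differences.

5. From the mean lengths, calculate D − R and its confidence interval. Percentage rescue is 100 × (D − R)/(D − W). Both start from D because that is the length expected without the construct.

6. Interpret a partial response narrowly, as it may undo only the extra elongation from the driver. If the interval lies above zero, record that the construct shortens the cord in brv¹ larvae carrying repo-GAL4, and give the percentage.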